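Today's reading keeps making one point: whatever surrounds a sample in bulk can act on it, however passive its intended job.

In chromatography that captures sugar-modified protein, the usual salty buffer can make an unmodified acidic protein stick too, possibly by screening charge repulsion. The modified fraction reads high, although the salt was only meant to help loading.

In calorimetry, nitrogen supplied just to squeeze a porous crystal can shrink the heat of its structural transition. Some powder turns dense and inactive, and retained gas probably jams other crystals. The mechanisms differ, but both backgrounds participate.

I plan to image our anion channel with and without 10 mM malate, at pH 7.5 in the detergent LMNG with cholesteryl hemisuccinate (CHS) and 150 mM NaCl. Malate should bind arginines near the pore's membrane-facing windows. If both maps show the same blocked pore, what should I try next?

Both samples would share an additive packed around the protein, which could impose one state on both. My nitrogen is CHS, which accumulates in micelles. Here the suspected mechanism is specific: its sterol sits in the windows and its succinate takes malate's arginines, probably trapping lipid plugs. I could wrongly blame the missing voltage.

That evidence comes from one channel, so I'll test it. I'll repurify without CHS from extraction onward, image with and without malate, and classify on pore and window density with no symmetry imposed. Only if removal changes nothing will I move to bilayers and voltage.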